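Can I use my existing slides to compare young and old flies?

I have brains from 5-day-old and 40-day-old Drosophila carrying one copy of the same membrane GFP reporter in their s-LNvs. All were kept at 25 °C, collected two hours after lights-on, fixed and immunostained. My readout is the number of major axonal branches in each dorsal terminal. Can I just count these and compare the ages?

Best answer: A hasty tally from such slides would underestimate filopodia, because these thin extensions of s-LNv boutons vanish during fixation while the arbor keeps its shape. Counting them takes freshly dissected, unfixed brains. You are counting major branches, however, and those survive, so use your slides.

Temperature and membrane reporters may influence remodelling, but you have matched both. Code the images, apply one definition of a major branch, and average the hemispheres within each brain. Then report the difference between ages with a confidence interval, using brains as replicates.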